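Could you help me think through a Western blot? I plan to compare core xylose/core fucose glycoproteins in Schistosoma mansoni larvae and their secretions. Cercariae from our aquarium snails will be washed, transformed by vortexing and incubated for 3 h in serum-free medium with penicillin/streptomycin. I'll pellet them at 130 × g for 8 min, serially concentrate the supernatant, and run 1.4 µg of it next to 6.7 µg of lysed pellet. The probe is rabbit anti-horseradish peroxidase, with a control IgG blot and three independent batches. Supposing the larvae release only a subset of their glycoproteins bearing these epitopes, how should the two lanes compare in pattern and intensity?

My first worry is aquarium material, because snail and plant glycoproteins can carry these epitopes, and control IgG would not expose that binding. As a rough estimate, 100 ml of shedding water might hold 100 to 1,000 µg of protein. Three twentyfold washes would leave around 0.1 µg or less, whereas 50,000 larvae releasing a few nanograms each would supply about 100 µg. Concentration raises both equally. Even allowing for some adherent mucus, contaminants would need to be vastly more reactive to compete, so I doubt they will shape the pattern.

Next I weigh the loading. The secretion lane gets 4.8 times less protein, so a glycoprotein must be about fivefold enriched to match its pellet band. At roughly 30 ng per larva, the pellet lane represents about 200 larvae, while the secretion lane represents the output of perhaps 500 to 1,000. A protein that is mostly discharged could therefore clear that threshold. Since the glands largely empty within three hours, little of it may remain in the pellet.

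I would expect many bands across a broad size range in the pellet, and a simpler, probably fainter overall pattern in the secretions. Most secreted bands should have pellet counterparts, although a few may be stronger or appear unique, and shed glycocalyx may add a high-molecular-weight smear. Control IgG should be essentially blank. I would look for pellet bands that stay absent from the secretions at about fivefold longer exposure, since that supports selective release better than faintness alone.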